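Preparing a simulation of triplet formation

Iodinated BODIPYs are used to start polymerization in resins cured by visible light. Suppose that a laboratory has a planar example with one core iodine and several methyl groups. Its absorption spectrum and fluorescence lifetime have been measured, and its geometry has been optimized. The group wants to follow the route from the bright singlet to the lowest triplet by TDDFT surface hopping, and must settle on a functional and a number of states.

Both choices should be governed by the states that carry the spin–orbit coupling. The visible spectrum reports on ππ* states, whose mutual couplings are tiny. Excitations from iodine's in-plane lone pair couple to them roughly a hundred times more strongly, and can matter from 2 eV above S1. Because these nπ* states involve charge transfer, B3LYP may give the best spectrum while placing them over 1 eV too low, inflating a mixing that varies as (coupling/gap)².

Build an ADC(2) reference of about ten states per multiplicity, enlarging it until the nπ* and C–I σ* excitations are present. Repeat with each candidate functional, keeping the triple-zeta basis and pseudopotential fixed, and identify corresponding states from their orbitals. Retain only functionals that place the iodine states reasonably, usually those with about half exact exchange, and rank them across both spin manifolds. An overestimated S1 is an acceptable price.

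Set the state count high enough to include the strongly coupled partners. Since experience is limited to a few similar dyes, verify energies and couplings toward the excited-state minimum and under out-of-plane bending.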